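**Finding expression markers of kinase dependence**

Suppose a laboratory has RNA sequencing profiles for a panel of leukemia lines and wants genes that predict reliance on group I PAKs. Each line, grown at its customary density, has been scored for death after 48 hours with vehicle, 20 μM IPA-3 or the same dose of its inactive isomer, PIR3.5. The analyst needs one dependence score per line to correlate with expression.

Establish what the score measures before correlating anything. The tempting choice, IPA-3 death minus PIR3.5 death, can yield markers of isomer toxicity or drug accumulation. In a line such as HL-60, PIR3.5 may kill far more cells than IPA-3, producing a negative score that says nothing about PAK.

Because this toxicity is unexplained and thinly documented, screen every line against vehicle and both compounds at 5, 10 and 20 μM, holding density and duration constant. Wherever PIR3.5 kills substantially, record that and leave dependence unresolved. Do not enter zero or label IPA-3 off-target.

Next, check whether low responders simply contain less drug. After one hour with IPA-3, measure unstained cells by flow cytometry, exciting at 405 nm and collecting at 450 nm. Divide the gain in mean fluorescence over untreated cells by diameter cubed.

Finally, confirm loss of phospho-PAK2 Ser141 relative to total PAK2 at two hours. Base the dependence scores on death reproduced by an unrelated inhibitor or genetic depletion that lowers PAK activity comparably, and only then search for markers.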